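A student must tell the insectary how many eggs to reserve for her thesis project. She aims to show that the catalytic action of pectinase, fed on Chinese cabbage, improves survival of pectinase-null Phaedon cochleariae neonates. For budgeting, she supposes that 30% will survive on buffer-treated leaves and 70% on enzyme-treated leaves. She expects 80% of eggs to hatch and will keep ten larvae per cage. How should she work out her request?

Question 1. Which groups must the eggs supply?

She needs four groups run together: buffer, active enzyme, boiled enzyme checked for inactivity, and an unrelated protein such as BSA. Protein masses and wetting agent must match. Inactive protein partly rescues these neonates, so her supposed 40-point gain includes more than catalysis. Her thesis depends on the narrower difference between active and boiled enzyme, while BSA against buffer measures the benefit of protein in general.

Question 2. What gap should she budget for?

Ideally, she first compares BSA at the enzyme's mass with buffer in several cages, noting survival and food eaten per live larva. Lacking that pilot, she can assume the protein controls sit midway, at 50%.

For 80% power at two-sided 5% significance, each group needs about n = 7.85 × [p1(1 − p1) + p2(1 − p2)]/(p1 − p2)², where p1 and p2 are the survival proportions being compared.

Entering 0.70 and 0.30 gives just 21 larvae, whereas 0.70 and 0.50 gives 91. This choice affects her request more than anything else. She should also try control values of 0.40 and 0.60, which give 40 and 354, and then settle on the smallest gap she needs to detect.

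Question 3. If that gap is 20 points, how many eggs does she need?

Cage mates are not independent, so she multiplies by 1 + (m − 1)r, where m is larvae per cage and r is their correlation. Assuming r = 0.05, the 91 becomes 132, which rounds up to 14 cages per group. Four groups then require 560 larvae. Dividing by the hatch rate of 0.80, she should request 700 eggs for the main run, plus an earlier batch for the pilot.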